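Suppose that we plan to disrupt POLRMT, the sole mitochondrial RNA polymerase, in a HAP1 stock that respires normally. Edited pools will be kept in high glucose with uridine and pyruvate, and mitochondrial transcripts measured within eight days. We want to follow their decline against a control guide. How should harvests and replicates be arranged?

Losing cells to respiratory failure is the obvious fear, but this medium supports cells that cannot respire.

The schedule does take for granted that the parent makes the target. Where that is false, or a relative is silently missing, a knockout leaves a different set of proteins from the one imagined. FASTKD2 is absent from some laboratories' HAP1 and apparently present in others, which is why that family should be checked in one's own stock and clones.

Such confusion requires a target that could be silent, or a paralog that could stand in. Neither exists here. Respiring cells must transcribe mitochondrial DNA, and only POLRMT does that job.

The ordinary design therefore serves. Perform three independent transfections with matched controls, and harvest on days two, four, six and eight. Record editing efficiency as usual, normalise to nuclear transcripts, and treat each transfection as one replicate.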